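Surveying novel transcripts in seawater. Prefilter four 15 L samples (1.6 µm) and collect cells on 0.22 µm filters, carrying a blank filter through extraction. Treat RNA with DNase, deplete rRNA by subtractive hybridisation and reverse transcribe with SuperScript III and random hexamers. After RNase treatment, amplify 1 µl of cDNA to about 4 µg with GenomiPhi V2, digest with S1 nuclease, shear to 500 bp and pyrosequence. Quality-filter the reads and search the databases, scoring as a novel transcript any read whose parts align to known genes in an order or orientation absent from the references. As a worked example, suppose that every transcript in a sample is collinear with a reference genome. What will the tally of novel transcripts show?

If every transcript is collinear, I would expect a tally of zero only if the reads preserve the structure of the RNA. But these reads have passed through reverse transcription and multiple displacement amplification, whereas the references generally have not, so any rearrangements introduced there will not cancel in the comparison.

GenomiPhi worries me most. During phi29 amplification, displaced 3′ ends can anneal to nearby strands and be extended, joining segments out of order and usually in inverted orientation. That is exactly my definition of novelty. S1 nuclease cuts single-stranded branches, but it cannot remove junctions already copied into duplex DNA. Roughly one junction per 10 to 20 kb would affect a few percent of reads several hundred bases long, although the rate on short cDNA could differ considerably. Template switching by reverse transcriptase probably adds a smaller contribution.

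Would my controls expose this? The chimeras have good base quality, and the blank lacks the sample templates from which they form. All four samples would produce them, so similar tallies would be falsely reassuring.

I therefore expect a substantial false tally, plausibly thousands per few hundred thousand alignable reads, dominated by local inversions, when the true number is zero. I would use unamplified cDNA if possible, and process RNA from a sequenced isolate alongside to measure the background. I would accept a candidate only after confirming its exact junction in independently prepared, unamplified cDNA.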